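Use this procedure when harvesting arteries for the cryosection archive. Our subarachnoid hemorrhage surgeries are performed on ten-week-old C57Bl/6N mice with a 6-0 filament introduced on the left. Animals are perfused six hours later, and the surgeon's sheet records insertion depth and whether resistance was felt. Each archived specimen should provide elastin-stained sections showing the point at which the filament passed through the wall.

Trimming straight to the bifurcation would probably fill the archive with intact arteries. In C57Bl/6 mice, the tear usually appears to lie in the proximal intracranial internal carotid, which turns sharply on entering the skull.

1. Map exits in freshly euthanized pilots, since evidence is slim and strain or filament size probably matters. Advance about 2 mm beyond resistance, which may merely signal the bend, and leave the filament to mark the hole.
2. Open laterally from the foramen magnum, remove the calvarium, and gently press the cerebellum to expose the artery. Record the exit, then cut the filament before removing the brain.
3. **In study mice, cut flush with the carotid canal's inner opening under direct vision**, because the tear may be immediately adjacent.
4. Keep the bifurcation, a middle cerebral stump and the proximal anterior cerebral artery, because some mice tear there.
5. Section proximal end first and confirm intact vessel on both sides of a breach, since these landmarks remain histologically unvalidated.
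6. Search the skull-base stump for missing or truncated breaches. If this keeps happening, consider decalcifying bone with artery.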